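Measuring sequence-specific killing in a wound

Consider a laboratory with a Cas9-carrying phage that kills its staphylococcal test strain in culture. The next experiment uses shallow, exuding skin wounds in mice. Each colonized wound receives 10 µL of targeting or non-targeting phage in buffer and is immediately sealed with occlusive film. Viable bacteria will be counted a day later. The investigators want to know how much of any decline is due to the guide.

The choice of vehicle depends on the site. On bare, unbroken skin, a droplet is gone in some 15 minutes, probably too soon for bacteria to express enough Cas9, so phage is applied in hydrogel. An exuding wound under film stays wet for the hours that killing requires, and buffer is appropriate. Dose as planned, recover bacteria from both tissue and film, and sum the counts for each wound. Guide-dependent killing equals mean log₁₀ CFU in non-targeting controls minus mean log₁₀ CFU in targeted wounds.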